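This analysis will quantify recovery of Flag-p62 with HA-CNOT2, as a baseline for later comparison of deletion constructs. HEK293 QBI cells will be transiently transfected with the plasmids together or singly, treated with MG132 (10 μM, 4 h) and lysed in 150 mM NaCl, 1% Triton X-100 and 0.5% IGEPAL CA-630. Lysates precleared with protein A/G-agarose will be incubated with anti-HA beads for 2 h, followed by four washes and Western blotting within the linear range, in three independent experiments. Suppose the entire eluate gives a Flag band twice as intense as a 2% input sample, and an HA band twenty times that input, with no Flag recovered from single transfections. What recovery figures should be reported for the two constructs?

I'll follow each protein from the cell to its band. The first place to lose material is lysis: p62 polymerises, and MG132 encourages it to enter ubiquitin-rich bodies that resist these detergents. A substantial share could be discarded with the pellet, and a little more during preclearing. That would matter for recovery of total cellular protein, but it does not affect the calculation if my input comes from the lysate applied to the beads.

From there, the entire eluate is compared with 2% of the input. Flag gives 2 × 2%, and HA gives 20 × 2%. Each tag is compared with itself in the linear range, so antibody sensitivities cancel. Anything lost in the washes properly counts as unrecovered, and the clean single transfections argue against p62 sticking to beads or antibody heavy chain posing as the Flag band.

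Could overexpression force the association? It could increase it considerably, which would matter for a claim about endogenous proteins. Here, though, I am measuring tagged constructs as a baseline for deletions in the same system, so I only need comparable expression in that later comparison.

I would report 40% recovery of HA-CNOT2 and 4% co-recovery of Flag-p62, both relative to soluble input, with the spread across the three experiments. For comparing deletions, I could also give the bait-normalised ratio of 0.10, which is a ratio of recoveries and does not measure binding stoichiometry.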